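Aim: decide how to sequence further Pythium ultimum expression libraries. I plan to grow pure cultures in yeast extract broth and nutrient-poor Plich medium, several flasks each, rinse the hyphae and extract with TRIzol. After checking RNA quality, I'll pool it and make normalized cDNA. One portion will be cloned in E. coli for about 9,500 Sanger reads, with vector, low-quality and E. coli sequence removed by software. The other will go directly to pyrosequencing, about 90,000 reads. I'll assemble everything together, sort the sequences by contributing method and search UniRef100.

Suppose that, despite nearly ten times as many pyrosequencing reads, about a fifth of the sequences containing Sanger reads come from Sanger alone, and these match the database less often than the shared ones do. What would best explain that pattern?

My first question is whether the Sanger-only sequences could be products of cloning, since only that portion passes through E. coli. To explain the pattern, contaminants would have to make up much of that fifth after filtering. Vector and E. coli are easy to recognise, and any that escaped would match UniRef100 very well, pushing the match rate the wrong way. The cultures are pure and rinsed, and anything carried from the medium would enter both methods. A few chimeras or junk inserts will survive, but I see no reason for them to dominate.

Next I wonder whether ten times the reads really means deep coverage. At roughly 100–250 bases each, 90,000 pyrosequencing reads give about 9–23 Mb, against about 6–7 Mb from Sanger. A transcriptome of roughly 10,000–15,000 genes at 1.5 kb spans 15–23 Mb, so that is only around onefold coverage. Normalization reduces abundance differences without erasing them. Many rare transcripts will get no pyrosequencing reads, and others will get reads that don't overlap the Sanger fragment. Missing a fifth is unsurprising.

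That sampling also explains the matches. Shared sequences favour abundant transcripts, often conserved housekeeping genes, and assemble into longer, more accurate contigs. Sanger-only sequences will mostly be single reads from rarer transcripts, which tend to be less conserved and may consist largely of untranslated sequence that a protein search cannot match.

I would therefore read them as mostly real Pythium transcripts missed through incomplete sampling, perhaps with some platform bias, and harder to annotate because they are shorter or more lineage-specific. Mapping them to a P. ultimum genome would confirm their origin. For further libraries, I would use deeper pyrosequencing for economical gene discovery, expecting the Sanger-only share to shrink, and keep some Sanger sequencing where long reads or physical clones are useful.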